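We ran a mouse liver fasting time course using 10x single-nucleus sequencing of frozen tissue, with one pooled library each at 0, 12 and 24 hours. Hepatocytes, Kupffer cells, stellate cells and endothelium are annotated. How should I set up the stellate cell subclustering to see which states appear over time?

Before subsetting, compare each library with the others within every cell type, flagging genes that shift over twofold in the same direction everywhere. Each time point is also a batch, so library artifacts can resemble temporal states. Keep coherent fasting programs, but remove unrelated hits from the variable features before PCA. Also exclude Gm42418, Malat1, Cmss1 and Cdk8. The last two escape routine lists despite sometimes rising throughout one mouse library. That evidence is observational, so cluster with and without the exclusions and check which states persist.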